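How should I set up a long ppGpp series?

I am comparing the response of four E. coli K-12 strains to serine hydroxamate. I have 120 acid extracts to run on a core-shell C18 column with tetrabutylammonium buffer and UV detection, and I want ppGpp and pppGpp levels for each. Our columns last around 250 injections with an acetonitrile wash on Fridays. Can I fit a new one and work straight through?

No, because ppGpp can split after just 30–50 injections, and integrating only its sharp part reads low. The probable cause is accumulated divalent metals, which acetonitrile barely removes.

If your column tolerates pH 8, flush it with 20–30 mL of 50 mM EDTA, pH 8.0, roughly every 20–25 injections. Rinse with 5% acetonitrile before and afterward, then reload the ion-pair reagent. Inspect a ppGpp standard every ten injections.

Also test extracts spiked at your expected levels. Even with washing, ppGpp and pppGpp may need a separate strong anion-exchange run.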